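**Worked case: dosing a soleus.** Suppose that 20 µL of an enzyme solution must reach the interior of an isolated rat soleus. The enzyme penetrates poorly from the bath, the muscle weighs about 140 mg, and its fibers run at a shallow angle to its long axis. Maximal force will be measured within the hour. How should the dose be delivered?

Any injection must cut a path among long cells. Since one breach may incapacitate an entire cell, the price of a path can depend more on how many it crosses than on its width. Long tracks would spread this enzyme well, but could disable many angled fibers, producing weakness that would be attributed to digestion.

This is probably why rat EDL loses about 30% of its maximal specific force after two lengthwise 30G passes, whether or not they deliver 20 µL of saline. The soleus may behave similarly, but needs its own test.

Begin with the fewest, shortest passes that distribute the dose. Compare untreated, needle-only and vehicle muscles after equal handling, using maximal tetani because twitches may conceal damage. If puncture accounts for the loss, shorten the track before cutting the volume. Then fix the path and compare enzyme with vehicle.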